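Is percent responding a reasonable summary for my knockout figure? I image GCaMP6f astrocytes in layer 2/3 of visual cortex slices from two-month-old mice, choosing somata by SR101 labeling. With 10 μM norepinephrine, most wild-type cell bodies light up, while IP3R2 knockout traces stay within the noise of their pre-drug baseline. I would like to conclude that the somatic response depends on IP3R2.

Yes, it is. Percentages become misleading when knockout somata retain a smaller rise that still counts as a response. That can occur in the ventral tegmental area, though results there are mixed and need checking in each preparation. You are recording in cortex, where this deletion largely silences somata, and your responsive controls and flat knockouts fit that.

Count cells exceeding their baseline mean by four standard deviations in matched windows, calculate the fraction per mouse, and compare genotypes. Show a few traces and state your conclusion for cortical somata.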